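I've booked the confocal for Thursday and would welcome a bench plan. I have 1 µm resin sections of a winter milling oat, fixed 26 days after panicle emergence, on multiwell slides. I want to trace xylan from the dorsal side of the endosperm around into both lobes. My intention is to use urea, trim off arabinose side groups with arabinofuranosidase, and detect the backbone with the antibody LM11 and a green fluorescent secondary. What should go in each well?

Give your mapping sections 0.05 M NaOH for 90 minutes at room temperature before labeling. In oat resin sections of this age, arabinofuranosidase leaves three to four cell layers nearly dark just inside the aleurone, the endosperm's outer layer. Those walls label strongly after alkali. Your lobes, which the enzyme reveals only lightly, will brighten too.

Start on Wednesday with adjacent sections in four wells.

1. Cover every section with 2 M urea for 30 minutes, then rinse thoroughly in phosphate-buffered saline (PBS). Urea improves binding but won't fill the dark layers.
2. Working at room temperature, put the NaOH on wells A and B for 90 minutes. Give C arabinofuranosidase at 1 mg/mL in PBS for an hour, and leave D in PBS.
3. Wash until neutral.
4. Digest B with xylanase at 1 mg/mL for an hour and wash again. This breaks down xylan, so genuine labeling should vanish.
5. Block all wells for 30 minutes with 1% bovine serum albumin in PBS.
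6. Add LM11 in that buffer for at least an hour at room temperature, then leave it overnight at 4 °C.
7. On Thursday, wash, apply the secondary, rinse, and image without changing laser power or gain.

Walls that are bright in A but dark in B and C contain masked xylan, meaning xylan that the antibody could not reach. If B stays bright, sort out specificity before interpreting A. Record anything dark in every well as not detected, since a claim of absence needs chemical analysis.

*"Can I count on that working on my grain? I only have the one booking."*

Yes, this is the tissue, stage and antibody for which it works. What remains uncertain is whether alkali exposes every bit of xylan or washes some out, so brightness won't tell you amounts. Keep the booking and trace the distribution from well A.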